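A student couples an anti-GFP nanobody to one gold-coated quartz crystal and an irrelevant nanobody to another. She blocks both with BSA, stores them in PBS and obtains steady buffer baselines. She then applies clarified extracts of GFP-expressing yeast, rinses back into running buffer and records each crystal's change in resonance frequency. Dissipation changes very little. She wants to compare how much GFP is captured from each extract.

**1. A protein can alter a nanobody surface's electrical potential without staying bound. When does that spoil a measurement?**

It matters when the readout is open-circuit potential or transistor gating. A BSA-blocked control can then pass buffer blanks yet shift after a sample, and subtraction carries the shift into the result. Overnight conditioning with dilute lysozyme is meant for that circumstance.

**2. Does this student need such conditioning?**

She does not, because she records resonance frequency, which here follows the mass left on the crystal. Protein that has washed away adds no mass, and surface potential is not her signal. Any nonspecific protein that remains does register, and her reference crystal is there to estimate it.

**3. How should she compare the extracts?**

She should keep her preparation and subtract the reference frequency change from the sensing change once both settle in running buffer. Low dissipation supports using the Sauerbrey relation, so a larger net frequency drop means proportionally more captured mass, including associated water. Replicates with equal contact times give her the comparison.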